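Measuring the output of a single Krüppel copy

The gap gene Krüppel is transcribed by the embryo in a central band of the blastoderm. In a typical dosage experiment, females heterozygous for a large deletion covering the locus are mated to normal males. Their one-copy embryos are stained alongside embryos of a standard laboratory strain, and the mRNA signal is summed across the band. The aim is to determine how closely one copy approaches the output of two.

This design requires the reciprocal cross as well. A mother lacking one copy of many genes may lay altered eggs that boost zygotic expression, making incomplete recovery appear total. Staining more embryos leaves that bias intact. In parallel, therefore, mate deletion males to females of the control strain. For each direction, compute R as mean one-copy signal over mean two-copy signal, and express compensation as 2R − 1. Base the conclusion on the paternal deletion, for which the mothers match. A value obtained only from deletion mothers remains provisional.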